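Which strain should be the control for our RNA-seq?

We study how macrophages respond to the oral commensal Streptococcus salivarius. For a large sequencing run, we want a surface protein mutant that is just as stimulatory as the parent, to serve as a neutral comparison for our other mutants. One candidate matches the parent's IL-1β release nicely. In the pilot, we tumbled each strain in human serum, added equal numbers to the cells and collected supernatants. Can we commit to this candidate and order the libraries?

You coated a surface mutant in serum and then sampled only the supernatant. Opsonization can affect strains unequally, so your candidate might be a weaker stimulus that gets ingested more often. Using it as a neutral control would then build differences in both dose and signaling into your expression comparisons. Qualify it before ordering.

1. Prepare parent and candidate together, with and without serum. Verify input by plating, and compare their growth in your culture medium.
2. Give a short spin and roughly 30 minutes for phagocytosis, followed by about an hour in antibiotics proven to kill both strains.
3. Rinse, gently lyse and determine colony-forming units (CFU). Calculate percent uptake as 100 × internal CFU / added CFU.
4. Hold duplicate wells in antibiotics until your planned RNA harvest time. Measure both IL-1β and CFU in each, calculating percent survival as 100 × harvest CFU / starting internal CFU.
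5. Cross-check by microscopy, since rapidly killed bacteria form no colonies. Use one stain color before permeabilization and another after it, scoring bacteria with just the second as ingested.
6. Repeat every strain and serum combination with and without cytochalasin D, demonstrating that it prevents entry.

Give that last step particular care. Whether streptococci must be ingested to induce IL-1β is unsettled, so you need the answer for your own cells. The serum comparison cannot supply it, because opsonization can also turn release down.

If more candidate gets inside and blocking entry reduces IL-1β, suspect a hidden defect and choose another control. You can confirm by adjusting inocula until internal loads agree, which avoids the linearity assumed in dividing cytokine by CFU. If an effective block leaves release intact, uptake does not explain the cytokine match, though unequal loads could still affect transcription.

If uptake, survival and release all agree, go ahead. Describe the deletion as having no detectable effect on IL-1β at comparable load, since redundant signals could still hide the protein's activity.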